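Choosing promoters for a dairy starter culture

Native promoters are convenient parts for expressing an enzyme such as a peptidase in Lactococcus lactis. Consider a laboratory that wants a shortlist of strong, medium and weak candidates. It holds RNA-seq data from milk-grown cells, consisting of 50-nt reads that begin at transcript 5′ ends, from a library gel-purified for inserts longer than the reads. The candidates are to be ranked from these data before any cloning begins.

Such reads arise when the sequencer copies an insert and, if it ends early, continues into adapter. Gel purification does not exclude this, and about half the reads may be affected. Discarding them as unalignable skews the ranking.

Locate and trim the 3′ adapter before alignment, then recover failures through progressively shorter exact 5′ matches, down to 14–16 nt. Tabulate each promoter by insert length, requiring adapter for short inserts. Rank on full-length counts, with short counts alongside. Promoters giving mostly short inserts may be initiating abortively, though this is uncertain and merits a reporter assay.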